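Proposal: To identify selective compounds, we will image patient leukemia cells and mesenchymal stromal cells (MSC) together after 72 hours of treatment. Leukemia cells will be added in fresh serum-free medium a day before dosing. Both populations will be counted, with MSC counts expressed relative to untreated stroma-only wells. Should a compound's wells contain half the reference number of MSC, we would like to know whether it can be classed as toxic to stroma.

Review: The test wells undergo something that the reference wells do not, namely the addition of a second cell type in new medium. That event alone can dislodge an adherent layer, though its cause is unknown, and the missing cells are then blamed on the treatment.

Here MSC may detach in coculture while the stroma-only reference remains intact. Toxicity would be overestimated, and a selective compound might be discarded. The proposed result would therefore be inconclusive. The proper reference is vehicle-treated coculture with an unbroken monolayer.

The applicants should also stop adding leukemia cells in fresh medium, since this can lift the stroma. Screening medium conditioned for three days on separate MSC dishes appears to make that less frequent, with no evident change in drug response. It should be centrifuged, used straight away to suspend the leukemia cells, and added over the existing medium to form one third of the total. Protection is incomplete, so wells should be inspected before dosing and at readout, and strongly detached screens repeated.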